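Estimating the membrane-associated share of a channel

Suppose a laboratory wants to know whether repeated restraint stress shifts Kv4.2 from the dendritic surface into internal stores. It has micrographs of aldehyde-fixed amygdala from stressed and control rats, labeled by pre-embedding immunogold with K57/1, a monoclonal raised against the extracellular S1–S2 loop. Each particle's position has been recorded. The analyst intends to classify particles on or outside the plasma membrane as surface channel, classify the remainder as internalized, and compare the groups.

The classification must rest on where this antibody is observed to label. In fixed rodent amygdala, K57/1 particles line the cytoplasmic side of the membrane despite the extracellular immunogen. The proposed rule would call most membrane labeling internalized and could conceal a real shift.

First plot signed particle distances from cleanly cross-sectioned membranes, including both sides. Compare the distribution with that of a C-terminal Kv4.2 antibody processed in parallel. Accept the inner band as specific if it matches that antibody and disappears in identically processed knockout tissue. Replica labeling provides an independent check, with signal expected on the protoplasmic face. These checks matter because the evidence for the reversal is limited and qualitative, and its cause is unknown.

Next define a membrane zone that includes the observed band, and fix its limits before unblinding. For each animal, divide the particles in that zone by all particles assigned to the sampled dendrites. Compare these fractions between groups. A particle just beneath the membrane is not, by itself, evidence of internalization.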